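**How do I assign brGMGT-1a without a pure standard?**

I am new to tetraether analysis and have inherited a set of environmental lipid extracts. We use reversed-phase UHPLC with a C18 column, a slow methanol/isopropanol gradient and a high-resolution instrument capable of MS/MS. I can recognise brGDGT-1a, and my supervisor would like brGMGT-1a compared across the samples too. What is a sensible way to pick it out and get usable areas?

**Best answer**

On this kind of separation, brGMGT-1a is expected just after brGDGT-1a, split into two peaks that follow it by approximately 0.4 and 0.7 minutes. They are presumably isomers. It is tempting to look earlier, because a bridge seems to make a molecule more compact and isoprenoid GMGTs do emerge minutes before their unbridged partners. That reasoning sends you to the wrong part of the chromatogram. Why the two families differ is unresolved.

First, plot m/z 1022.010 and note when brGDGT-1a reaches its maximum. Put m/z 1019.994 underneath and study the next sixty seconds closely, without dismissing signals that sit under the tail. Afterwards, look along the whole run for further candidates.

Draw these traces with a tolerance of about 3 ppm. Only about 9 ppm separates brGDGT-1a from the second carbon-13 isotope peak of brGMGT-1a, so broad windows mix them where they overlap.

Next, fragment each candidate. Even a convincing doublet proves nothing on its own, and brGDGT-1b has exactly the same elemental composition as your target. Unbridged brGDGTs readily give up one whole alkyl chain. In a brGMGT, that loss should be suppressed.

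Then borrow a characterised extract known to contain brGMGTs, and run it in both normal and reversed phase. Comparable distributions support your assignments, and you will learn your own offsets. This matters because the timings above rest on one method and on marine particulate extracts. Another column, gradient or material, such as peat, could alter the spacing or splitting. More highly methylated homologues need separate checks.

Finally, integrate both verified peaks without giving them normal-phase isomer names. Total the [M+H]⁺, [M+NH₄]⁺ and [M+Na]⁺ areas you detect, and divide by your internal standard area. You can compare those values between samples, but true ratios between compounds require response factors.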